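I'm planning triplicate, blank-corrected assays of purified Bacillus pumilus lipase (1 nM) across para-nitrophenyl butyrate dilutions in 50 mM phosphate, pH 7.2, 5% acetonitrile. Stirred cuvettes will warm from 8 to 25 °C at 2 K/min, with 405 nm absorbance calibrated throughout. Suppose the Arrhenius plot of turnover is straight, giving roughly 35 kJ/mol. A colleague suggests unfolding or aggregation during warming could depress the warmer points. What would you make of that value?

If this number turned out wrong despite clean blanks and calibration, I would look for something that changes with elapsed time, since time and temperature rise together. Loss of active enzyme fits that description. An activation energy of 35 kJ/mol means about a 2.3-fold rate increase from 8 to 25 °C, and losing 10% of the enzyme along the way would lower the estimate by roughly 4 kJ/mol. Disguising a true 50 kJ/mol would take about a 30% loss.

I find that unlikely. The ramp lasts only 8.5 minutes and ends at room temperature, well below where I would expect this mesophilic lipase to unfold. Five percent acetonitrile is mild, and 1 nM protein disfavours aggregation. Unfolding should also accelerate with warming and bend the warm end downward, whereas the plot is straight.

Substrate consumption could also depress later rates, but the absorbance records it directly, so I can fit turnover across the dilutions using the remaining substrate concentration.

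I would accept roughly 35 kJ/mol as the apparent activation energy for turnover in this buffer between 8 and 25 °C. Nothing described suggests that unfolding or aggregation has materially lowered it.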